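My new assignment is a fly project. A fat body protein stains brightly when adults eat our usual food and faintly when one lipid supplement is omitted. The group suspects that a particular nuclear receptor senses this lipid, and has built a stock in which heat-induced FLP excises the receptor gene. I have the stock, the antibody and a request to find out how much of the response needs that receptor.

A stain shows the protein present today, including whatever was made before the receptor disappeared. If I excise the gene in flies raised on our usual food, old protein could make an essential receptor look optional. I don't know its lifetime, so I can't count on ageing the flies to clear it.

I'll therefore rear them without the supplement, checking that they develop normally and that staining stays faint. Next I'll heat-shock the adults, alongside siblings lacking FLP, and confirm receptor loss. Only then will I return the lipid. That gives controls their bright signal back and asks the knockouts to make the protein afresh.

Some vials of each genotype will remain unsupplemented. Subtracting their signal gives the gain on refeeding, and my estimate of dependence is 1 − (gain after excision / gain in siblings).

I have no established schedule for flies, so a pilot must show how long refed controls take to match continuously supplemented ones. My conclusion will cover switching the gene on, since keeping it on may work differently.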